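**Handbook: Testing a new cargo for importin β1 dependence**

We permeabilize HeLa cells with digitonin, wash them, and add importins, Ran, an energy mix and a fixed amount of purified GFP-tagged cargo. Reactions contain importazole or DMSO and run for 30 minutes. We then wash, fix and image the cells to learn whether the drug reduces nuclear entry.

1. Identify the cargo's source. In transiently transfected cells, importazole can lower total tagged protein and exaggerate nuclear loss. That effect varies between labs and needs checking in whole lysate. Here, purified cargo is pipetted in, so there is no expression to suppress.
2. Compare background-subtracted nuclear fluorescence directly between drug and DMSO, because both reactions received equal cargo. No abundance correction is needed.
3. Read a decrease as impaired import once it holds in three independent experiments, since permeabilization varies between preparations.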